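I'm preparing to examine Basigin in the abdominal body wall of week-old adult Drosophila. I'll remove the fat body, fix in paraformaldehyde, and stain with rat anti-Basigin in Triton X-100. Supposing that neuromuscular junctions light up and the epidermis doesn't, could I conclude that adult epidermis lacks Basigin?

Best answer: You would be arguing absence from a failure to bind, which also occurs when a target's handle is covered. Protein purifiers see soluble, tagged proteins pass through the columns designed for them, perhaps because the tag isn't exposed.

In larvae, fixing first abolishes this antibody's epidermal signal yet spares neurons and junctions, for reasons still unknown. I'd suspect the same false negative in adults, though that needs testing.

Compare your fixed-first preparations with others given primary while alive, at 1:100 in saline for 15 minutes, then rinsed and fixed. Exchange Triton for Tween-20 in both sets, include no-primary controls, and image identically. If order is the problem, epidermal signal should appear only with live labeling. If both stay blank, check a Basigin GFP protein trap before claiming absence.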